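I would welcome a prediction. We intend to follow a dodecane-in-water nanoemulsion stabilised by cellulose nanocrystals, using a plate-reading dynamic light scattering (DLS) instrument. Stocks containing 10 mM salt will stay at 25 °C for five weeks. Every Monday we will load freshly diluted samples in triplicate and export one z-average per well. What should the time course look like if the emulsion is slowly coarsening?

Notice that each well holds droplets of many sizes, which contribute to one signal and leave you with one figure. A summary of that sort need not follow changes in the population behind it. It indicates roughly where the distribution lies, and leaves open how broad it is or how many peaks it has.

You might therefore see a rising line, but you might also see a level one and wrongly credit the cellulose with stopping ripening. When the same oil is stabilised by copolymer nanoparticles, the z-average can scarcely move in four weeks although the droplets grow and the polydispersity about doubles. That behaviour has no established explanation and is known from only a few related formulations, so I can suspect it in yours but cannot promise it.

Treat a level time course as inconclusive until you have seen the whole distribution. Add polydispersity to your export, and read a clear increase as broadening. Then send portions of the fresh stocks, and of each Monday's samples, for analytical centrifugation, where the sizes are pulled apart before they are measured. Compare the volume-weighted means, standard deviations and coarse tails with the variation between replicates, and look for large droplets under a microscope. If the plate reader is missing coarsening, the centrifuge curves should widen, shift upwards in size or develop a second population, and width may give the earliest sign.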